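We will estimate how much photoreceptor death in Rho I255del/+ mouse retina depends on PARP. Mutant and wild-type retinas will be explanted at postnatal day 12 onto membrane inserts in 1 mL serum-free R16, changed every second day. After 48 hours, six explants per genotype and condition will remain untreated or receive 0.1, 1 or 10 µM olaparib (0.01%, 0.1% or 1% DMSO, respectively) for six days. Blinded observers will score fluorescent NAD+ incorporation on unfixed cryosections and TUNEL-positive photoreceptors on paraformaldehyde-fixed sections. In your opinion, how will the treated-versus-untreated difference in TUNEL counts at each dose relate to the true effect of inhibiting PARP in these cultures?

Each treated-versus-untreated difference combines the effects of olaparib and DMSO, which rise together. To distort the result, the solvent would have to shift photoreceptor death appreciably against the background caused by the mutation and explantation. That is unlikely at 0.01% or 0.1%. Six days at 1% is nearer the limit of tolerance, but marked membrane damage generally requires higher concentrations, and any direct effect on PARP should be minor beside that of 10 µM olaparib. Treated wild-type explants would reveal substantial general toxicity.

Olaparib can also trap PARP on DNA, so toxicity could offset protection at the highest dose. Trapping mainly kills replicating cells, however, and these photoreceptors are postmitotic, which limits the concern.

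The TUNEL differences should therefore approximate the true effect of PARP inhibition, most securely at 0.1 and 1 µM. Fewer positive mutant photoreceptors alongside reduced NAD+ incorporation would indicate PARP-dependent death, although incomplete inhibition would understate its full share. At 10 µM, the solvent contribution is probably still small. If protection weakens or wild-type death rises at that dose, a 1% DMSO-only group would be needed to distinguish solvent from drug toxicity.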